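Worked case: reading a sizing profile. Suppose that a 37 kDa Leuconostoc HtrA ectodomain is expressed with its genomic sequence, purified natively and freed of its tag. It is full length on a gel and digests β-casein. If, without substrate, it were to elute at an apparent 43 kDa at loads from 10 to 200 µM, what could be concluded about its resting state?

A small species might suggest a trimer ruined by self-digestion, but this protein is intact and active. The next question for any recombinant sample is whether it represents the natural molecule, because alterations that make a protein easier to handle can also affect the property being measured. HtrAs are commonly studied with the catalytic serine replaced by alanine, and this can, by an unexplained route, make a monomeric enzyme purify largely as hexamers.

That error requires the substitution. This ectodomain has the genomic sequence, serine included, so the profile can be read in the ordinary way.

Dividing 43 by 37 gives about 1.2, which suits a flexible monomer and falls far short of a 111 kDa trimer. The unchanging position gives no sign of self-association, and monomers are known among Gram-positive HtrAs. Conclude that the soluble ectodomain rests as a monomer under these conditions.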